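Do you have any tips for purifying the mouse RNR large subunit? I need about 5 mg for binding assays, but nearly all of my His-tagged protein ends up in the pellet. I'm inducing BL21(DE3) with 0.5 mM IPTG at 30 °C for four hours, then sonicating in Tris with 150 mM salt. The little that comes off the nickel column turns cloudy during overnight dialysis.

I would slow expression right down, since mouse R1 tends to aggregate when made quickly in E. coli. The cloudiness probably reflects marginally folded protein spending too long in an unsuitable buffer, so change the purification too.

1. Grow to an OD600 of about 0.6, cool to 15 to 16 °C, then induce with 0.05 to 0.1 mM IPTG for 18 to 20 hours. A strain supplying rare tRNAs, such as Rosetta 2(DE3), helps if the gene isn't codon optimized. Compare soluble fractions from 50 mL cultures first, and expect to need several litres.
2. Lyse in 50 mM HEPES or Tris at pH 7.6, 300 mM NaCl, 10% glycerol, 10 mM imidazole, 1 mM TCEP and protease inhibitors. R1 has redox-active cysteines, so keep reductant present throughout. Sonicate in short bursts on ice.
3. Wash the nickel column with 20 to 30 mM imidazole and elute with 250 mM. Add 1 mM EDTA to the collected fractions to capture leached nickel.
4. Replace dialysis with immediate desalting or gel filtration into 50 mM HEPES at pH 7.6, 200 mM KCl, 5 mM MgCl2, 10% glycerol and 2 to 5 mM DTT. Discard material in the void volume. Use TCEP instead if you plan calorimetry.
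5. Stay near 1 to 2 mg/mL initially and flash freeze aliquots that day. Leave a little in your binding buffer overnight to check that it stays soluble.

If the protein remains in the pellet, try GroEL/GroES coexpression or a cleavable SUMO or MBP fusion, then insect cells. I wouldn't spend time refolding it. If it is soluble but impure, dATP-Sepharose is the classic affinity step and selects for protein that can bind nucleotide.

Before measuring binding, remove any nucleotide used for elution, since ATP and dATP occupy the allosteric sites and promote oligomerization. An A260/A280 ratio near 0.6 is reassuring.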